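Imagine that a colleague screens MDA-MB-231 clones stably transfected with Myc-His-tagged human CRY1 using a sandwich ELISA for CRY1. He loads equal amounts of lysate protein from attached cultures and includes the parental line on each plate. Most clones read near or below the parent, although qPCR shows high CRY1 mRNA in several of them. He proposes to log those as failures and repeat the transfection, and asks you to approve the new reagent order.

The ELISA does not show that these clones have failed. It gives one number for tagged and endogenous CRY1 together. In this cell line, that number can be lower than the parent's even when the transcript is up more than tenfold and CRY1 targets are repressed. Neither his ELISA nor his qPCR has measured repression.

He should run the lysates on a gel at equal loading and probe for CRY1 and actin. The tagged protein migrates more slowly than the native one, so he can quantify them separately. Even a faint upper band justifies keeping a clone for the next step.

That step is qPCR for DBP, a direct CRY1 target, across several independent band-positive clones and several empty-vector clones, all grown attached. The controls matter because a single clone could have low DBP regardless of its transgene.

Hold the order until those results are in. If DBP is reproducibly below the control range without extra CRY1, he should abandon the ELISA threshold and proceed with the clones that repress most reliably.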